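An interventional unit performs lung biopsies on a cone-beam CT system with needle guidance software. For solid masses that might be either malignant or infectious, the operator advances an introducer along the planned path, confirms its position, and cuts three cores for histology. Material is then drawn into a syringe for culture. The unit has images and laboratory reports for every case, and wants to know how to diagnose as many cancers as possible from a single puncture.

However it is guided, a core samples one narrow strip, while suction gathers loose cells around the tip. Their failures therefore overlap only partly:

Fraction missed by both = fraction missed by cores × fraction of those also missed by aspirate.

With cores missing roughly a tenth of cancers and aspirate recovering perhaps half of those, about a twentieth remain. Culture alone recovers none.

So aspirate through the introducer just before withdrawal, keep microbiology's share unfixed, and put the rest in formalin for a cell block. Count malignancy in either specimen. Evidence is limited, so tally block-only cancers locally.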